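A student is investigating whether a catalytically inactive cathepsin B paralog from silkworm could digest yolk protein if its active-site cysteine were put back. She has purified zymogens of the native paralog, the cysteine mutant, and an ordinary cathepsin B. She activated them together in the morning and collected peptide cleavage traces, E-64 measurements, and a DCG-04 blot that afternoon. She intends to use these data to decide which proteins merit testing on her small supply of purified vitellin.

A quick verdict could exclude a mutant that is able to digest vitellin, because her measurements can all look unconvincing for a working enzyme.

**Question 1. Why might her data mislead her?**

A restored paralog may digest itself long before the afternoon. It also retains other substitutions, so it may cleave substrates while resisting E-64 and failing to label. She should align it with active relatives, checking Glu245 for possible loss of Z-Arg-Arg-AMC cleavage, and His110, His111, and Asp224 for possible poor CA-074 binding. The evidence is limited and the structural explanations are inferred, so she must measure her own protein's behavior.

**Question 2. How should she repeat the measurements?**

She should handle mutant and parent identically, alongside substrate blanks, a pepsin-only mock, unprocessed zymogen, and the ordinary enzyme. A time course with immobilized pepsin at pH 4 and room temperature will locate peak activity, which may come within minutes. Each sample receives 10 µM pepstatin A, is spun free of beads, and is read immediately.

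Each 200 µL well should hold about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer. She should take initial slopes from thirty-minute reads at room temperature, scanning pH and concentration. She can then titrate E-64 and CA-074 from 0.01 to 100 µM and calculate residual activity as (inhibited slope − blank)/(vehicle slope − blank). Both need the same fifteen-minute preincubation, or decay will resemble inhibition.

**Question 3. What justifies using the vitellin?**

She needs reproducible cleavage that grows with processing and concentration, with parent and mock at background and intact processed parent on a gel. Normal inhibition and labeling are unnecessary. A similarly active parent suggests contamination, and an independent batch provides a further check. After confirming digestion of inexpensive proteins in pepstatin, she should test vitellin with freshly activated mutant beside its parent.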